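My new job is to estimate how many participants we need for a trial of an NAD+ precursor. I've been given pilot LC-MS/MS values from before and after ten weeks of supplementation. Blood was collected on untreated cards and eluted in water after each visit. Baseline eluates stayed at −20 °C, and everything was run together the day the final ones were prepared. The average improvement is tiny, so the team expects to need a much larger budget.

Sample size scales with variance divided by the effect squared, so I need to trust both. Here, only the baselines sat frozen in water. I'd expect losses on the cards, but in those tubes NAD+ can go up, by something like 50% to nearly threefold. That could conceal both a starting deficiency and a real response. If baselines doubled in storage, a true doubling would look like nothing. Sharing a run doesn't help, and the inflation is too uneven for me to divide away.

I'll hold the estimate until we have baselines from spare spots with validated storage, or a repeat pilot. For a repeat, I want refrigerated guanidinium-coated cards, prompt elution with labelled standard, and two volumes of acetonitrile added ahead of freezing. The coating and the 67% solvent each prevent the rise.

Its time course is poorly known, so I'll test our own intervals on cards and extracts separately, with several donors, some low. I want 100 × stored / initial concentration within 85–115%, plus agreement with paired, freshly extracted blood. Then I can calculate enrolment.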